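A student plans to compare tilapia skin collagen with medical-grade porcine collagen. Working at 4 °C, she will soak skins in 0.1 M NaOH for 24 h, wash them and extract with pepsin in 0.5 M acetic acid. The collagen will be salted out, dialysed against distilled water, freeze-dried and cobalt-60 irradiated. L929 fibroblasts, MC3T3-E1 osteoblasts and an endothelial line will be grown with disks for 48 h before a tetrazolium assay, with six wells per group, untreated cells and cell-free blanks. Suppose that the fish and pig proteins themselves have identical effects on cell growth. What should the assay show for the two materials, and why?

I'm picturing two disks whose proteins act identically, so any gap has to come from something else that travels with them. Untreated cells and cell-free blanks would not cancel a contaminant present in only one material.

Endotoxin is my first candidate. Medical-grade porcine collagen is controlled for it, whereas fish skin carries Gram-negative bacteria, and neither dialysis nor a sterilising gamma dose reliably removes it. The alkali soak should reduce the initial load, although cold treatment is incomplete and later reagents can add some back. So I would allow that the fish disks contain more. Would this assay notice? Tetrazolium reduction reports cell number and metabolism. L929 and MC3T3-E1 cells generally need heavy exposure, roughly micrograms per millilitre or more, before that changes much in 48 hours. Endothelial cells can switch on inflammatory genes at far lower levels, but activation usually changes their viability little. Washed, alkali-treated, salt-precipitated collagen is unlikely to deliver enough to separate the groups. I would worry much more if she were measuring macrophage cytokines.

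Next I wonder about leftover acetic acid, which is specific to her preparation. It would have to overwhelm tens of millimolar bicarbonate in the medium. After thorough water dialysis and freeze-drying, a disk weighing a few milligrams should carry too little to do that.

Finally, the fish disks may soften or dissolve more at 37 °C and retain a different amount of dye. Blanks for each material cover direct colour and reagent reduction, and with comparable disks I expect any remaining effect to be small.

I therefore expect the two materials to give essentially the same blank-corrected signal within each cell line, probably near that of untreated cells if neither promotes growth. That would support comparable short-term cytocompatibility, because the proteins act alike and the likely impurities are too weak to shift this readout.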